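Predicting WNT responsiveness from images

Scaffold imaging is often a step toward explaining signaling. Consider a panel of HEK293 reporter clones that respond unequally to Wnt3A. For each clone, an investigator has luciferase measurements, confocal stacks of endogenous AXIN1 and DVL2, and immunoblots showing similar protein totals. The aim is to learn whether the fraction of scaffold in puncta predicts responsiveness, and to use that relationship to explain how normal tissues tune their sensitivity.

Punctate signal in these cells can have two sources. Alongside any native assemblies, the resident adenoviral protein E1B-55k corrals AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically one per cell and 1–4 µm across. No overexpression is needed. Depleting E1B-55k can also roughly halve maximal reporter induction while barely changing resting protein totals. A correlation between puncta and signaling could thus reflect E1B-55k, despite matching immunoblots.

Findings are mixed across laboratories, and a perinuclear location is not diagnostic, so co-stain every clone for E1B-55k. Threshold against negative cells, segment in three dimensions, and fill the shells. Set overlapping objects aside before detecting faint foci. For at least 100 cells per condition, calculate the aggregate, remaining punctate and diffuse fractions, and relate each separately to reporter induction.

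Next, repeat both imaging and reporter assays with two independent E1B-55k siRNAs and a control, checking depletion by immunoblot near 72 hours. Extend the relationship toward normal tissue only if it also holds in an unrelated line without E1B-55k. Whether the aggregates degrade β-catenin remains unknown, so the explanation should assume neither activity nor inactivity.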